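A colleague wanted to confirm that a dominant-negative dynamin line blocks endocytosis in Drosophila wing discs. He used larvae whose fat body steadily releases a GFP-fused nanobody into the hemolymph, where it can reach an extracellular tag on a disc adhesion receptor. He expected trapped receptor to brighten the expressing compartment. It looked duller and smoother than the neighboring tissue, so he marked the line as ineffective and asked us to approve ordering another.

Keep the line for now, because a working block could look just like this. The discs have been bathed in nanobody for days, and labeled receptors carry it inside. Endosomal acid and proteases need not clear the GFP fast enough to prevent a large buildup. Stopping entry lets that store fade, and the loss can exceed any gain at the membrane.

The missing measurement is the share of signal inside normal cells. In the neighboring compartment, total the fluorescence in puncta and along cell outlines, using Rab7 and AP-2 to help distinguish endosomes from surface clusters. Divide total by surface fluorescence. That ratio is the factor by which surface signal must rise, under a complete block, merely to keep brightness unchanged.

Then compare puncta density and total GFP between compartments. A fall in both suggests reduced uptake, provided a cytoplasmic red tag shows normal receptor expression without biosynthetic retention. Bright neighboring tissue indicates that nanobody is available. Support for this pattern comes from one worm receptor, so test it in discs with AP-2 depletion too.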